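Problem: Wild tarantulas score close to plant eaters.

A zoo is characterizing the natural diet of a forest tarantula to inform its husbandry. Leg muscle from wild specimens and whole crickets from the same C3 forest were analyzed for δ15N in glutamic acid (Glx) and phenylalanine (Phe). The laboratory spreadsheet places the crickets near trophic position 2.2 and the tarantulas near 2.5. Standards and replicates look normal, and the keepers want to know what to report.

**Cause:** The Glx−Phe difference grows by about 7.6‰ in most consumers, but apparently by only about 1.9‰ in spiders. A spreadsheet that treats all steps alike therefore registers only a quarter of the tarantula's own step.

**Fix:** Leave the crickets alone and recalculate the tarantulas as follows:

Trophic position = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89)/7.64

Use β = −8.4‰ for a C3 food web. If algae supply a fraction f of the protein, use β = 3.4f − 8.4(1 − f). Expect a rise of about 0.75, which brings these animals a little above 3. Do not simply change the divisor to 1.89, as that would count each lower step about four times.

**Check:** The spider value rests on little evidence and may differ in tarantulas. Subtract the crickets' Glx−Phe difference from the tarantulas'. If crickets are their lowest-level prey, this is a rough ceiling on their enrichment. Keep the adjustment out of spreadsheets for other predators or bulk δ15N.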